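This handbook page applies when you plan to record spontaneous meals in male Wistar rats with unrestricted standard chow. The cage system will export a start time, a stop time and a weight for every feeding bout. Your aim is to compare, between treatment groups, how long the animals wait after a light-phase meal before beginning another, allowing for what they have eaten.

1. Keep every bout, and use calculated gut fullness as your predictor. In these rats under these conditions, it predicts waits better than the satiety ratio (first interval divided by first meal size), which mispredicts across a wide range of meal sizes.
2. Set fullness x to zero after a long pause, when the gut should be nearly empty.
3. For each bout, calculate x_start = max(0, √x_previous_end − k × gap/2)², then x_end = x_start + grams eaten. This allows for emptying during the gap, the seconds since eating stopped.
4. Use k = 0.00055. If a drug slows the gut for hours, measure emptying, since k could differ. When x grams clear in T seconds, k = 2√x/T.
5. Pool freely fed, light-phase meals within each treatment and fit interval = a + b × fullness at meal end. Expect wide scatter.
6. Leave dark-phase and post-fast meals out of that fit, because their intervals depend much less on fullness. An advantage over the ratio isn't established for them, so choose their method by prediction errors in controls excluded from fitting.
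7. Compare groups by predicted intervals at the same fullness, staying within the observed range to avoid extrapolating.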